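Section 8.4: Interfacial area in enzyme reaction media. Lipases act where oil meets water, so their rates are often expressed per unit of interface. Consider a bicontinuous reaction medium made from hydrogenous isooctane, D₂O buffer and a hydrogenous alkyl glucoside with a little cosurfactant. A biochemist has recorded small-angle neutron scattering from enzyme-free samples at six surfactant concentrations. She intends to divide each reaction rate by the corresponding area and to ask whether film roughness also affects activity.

An overestimated area would make the enzyme seem less active, and this medium invites that error. Conventional tail analysis assumes one diffuse step in scattering length density. Hydrated sugar headgroups probably form a third level, whose roughly q⁻² contribution offsets the expected damping. The fit can look excellent while giving too small a roughness t and too large a specific interface S/V.

First, fit the peak alone with the Teubner–Strey model. The period d and correlation length ξ are the most dependable quantities, though multiple scattering can depress ξ.

Second, establish the incoherent background independently where possible, because an adjustable background can conceal excess signal. After subtraction, make a trial fit of I = Kq⁻⁴exp(−q²t²).

Third, and most importantly, graph q⁴exp(q²t²)I against q. It must level off beyond the peak. If a shoulder or upturn persists for all plausible backgrounds and values of t, the model has failed, and a narrower window does not rescue it.

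Fourth, evaluate Q = ∫q²I dq by one consistent procedure and calculate S/V = πφ(1−φ)K/Q, where φ is oil volume divided by oil-plus-water volume.

Fifth, compute a = (d/2)(S/V)/[φ(1−φ)]. Bicontinuous geometry gives about 6–7, and appreciably larger values point to an exaggerated area. The alternative expression K/(2πΔρ²) is no independent check, since it uses the same K.

Sixth, at fixed φ, plot log d against log S/V for the series, excluding pronounced shoulders from the fit. The expected slope is −1.

Finally, describe S/V, t and any rates per area as apparent when a plateau exists. A small t does not demonstrate a sharp film. When none exists, withhold t, omit S/V or mark it as probably too high, and report d and ξ. The estimate S/V ≈ 14φ(1−φ)/d may be offered as model-dependent.

Evidence for this bias is indirect, and the headgroup mechanism is untested. Contrast variation is needed before attributing a shoulder to film structure.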